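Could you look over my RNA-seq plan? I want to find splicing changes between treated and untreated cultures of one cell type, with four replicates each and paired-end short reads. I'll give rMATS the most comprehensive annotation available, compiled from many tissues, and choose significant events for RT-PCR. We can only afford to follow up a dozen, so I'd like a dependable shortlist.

Check what the annotation contributes before ordering primers. When it includes unexpressed isoforms, rMATS can report many more significant events. Some are real, while others describe structures absent from the sample, and tightening P does not clear them all out. Your cultures may be affected a little or a lot, so measure it.

1. Make a second annotation containing the isoforms expressed in either treated or untreated cells.
2. Run rMATS on the same alignments with each annotation, and match events by coordinates.
3. Take about 20 significant calls found only with the full annotation. Inspect split reads across every defining junction. For a cassette exon, that means both inclusion junctions and the skipping junction.

Don't discard the extra calls wholesale or prune aggressively, as either loses real events.

If the extras are rare or well supported, choose your dozen from the full run. If many lack support, allow roughly 30 times the runtime and choose them from EventPointer BAM, which holds steady and makes fewer false calls under surplus annotation.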